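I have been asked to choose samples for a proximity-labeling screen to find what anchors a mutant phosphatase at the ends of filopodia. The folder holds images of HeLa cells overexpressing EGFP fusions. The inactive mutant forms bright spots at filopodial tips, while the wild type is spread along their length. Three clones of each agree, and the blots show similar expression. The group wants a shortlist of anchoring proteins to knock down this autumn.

The screen assumes there is an anchor, but I only know that one EGFP fusion accumulates. EGFP weakly self-associates. If losing activity lets the phosphatase become concentrated in a narrow tip, the tag could hold it there. The wild type might never reach that local concentration, whatever the blots say, and every clone shares the tag. I could spend months chasing an anchor that does not exist.

So I will first rebuild both proteins with an unrelated monomer, mScarlet, keeping the promoter, linker and fusion position. I will confirm that the new wild type is active and image all four constructs at similar expression. From mean intensities I will calculate (tip − background)/(shaft − background), where about one means no enrichment.

If the mutant exceeds wild type under both tags, beyond the variation between clones, I can design the screen. If the spots vanish, I will report a likely tag artifact and put the screen on hold. Red proteins can mislocalize too, so I would settle that disagreement by staining the untagged mutant, ideally at native expression.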